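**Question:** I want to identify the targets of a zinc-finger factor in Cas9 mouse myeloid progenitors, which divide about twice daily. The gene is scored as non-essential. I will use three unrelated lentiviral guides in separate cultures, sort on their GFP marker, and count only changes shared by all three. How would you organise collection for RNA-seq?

**Best answer:** Most people would worry about off-target cutting, but requiring agreement among three unrelated guides largely covers that.

What you have left open is the delay between disturbing the system and reading it. When a response changes course, a late reading describes only what replaced it. The insecticide lotilaner, arriving with a little GABA, initially increases current through fly GABA receptors, yet anyone measuring after preincubation sees only block. Its mechanism is unsettled, and the resemblance is purely one of timing.

Your disturbance is guide delivery, and waiting a week for a "complete" knockout would be your preincubation. Meanwhile, GFP-positive cells with a working allele might take over, or null cells might adapt. You would then undercount targets.

Even for a non-essential gene in sorted cells, a signature of hundreds of genes can be present on days 3–5 and gone by about day 7. Not every lab sees this, so pilot days 2, 3, 4, 5 and 7, each with non-targeting and safe-locus cutting controls. Measure frameshifts or protein loss at every harvest, and take the earliest day with a reproducible signature. Without a pilot, use day 4, moving to day 2 for any essential gene you add. Treat an empty late sample as unresolved until you have looked earlier.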